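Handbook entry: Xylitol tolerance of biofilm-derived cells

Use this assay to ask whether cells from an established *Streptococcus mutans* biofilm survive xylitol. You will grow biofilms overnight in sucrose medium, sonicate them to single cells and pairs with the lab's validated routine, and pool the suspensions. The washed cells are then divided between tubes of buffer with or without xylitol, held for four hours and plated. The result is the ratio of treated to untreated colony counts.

The usual approach is to validate sonication on untreated biofilms alone, and its flaw is that a treatment can change cohesion. Established, sucrose-grown *S. mutans* biofilms can resist sonication after four hours with xylitol or caffeine. The leftover clumps each form one colony, which can look like killing.

In this assay, however, sonication is finished before any cell meets xylitol. The treatment cannot affect how the biofilms break up, so the usual approach is right.

1. Sonicate all biofilms with the standard routine, because they are the untreated material for which it was validated.
2. Pool, wash and mix the cells before dividing them, so that every tube starts with the same density and degree of dispersal.
3. Add xylitol solution or an equal volume of buffer, and hold the tubes together, so that time and temperature match.
4. Mix, dilute and plate all tubes alike, because settling and uneven handling distort counts.
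5. Divide the treated count by the untreated count to allow for losses in buffer alone.

Report that ratio, and keep the existing sonication settings.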